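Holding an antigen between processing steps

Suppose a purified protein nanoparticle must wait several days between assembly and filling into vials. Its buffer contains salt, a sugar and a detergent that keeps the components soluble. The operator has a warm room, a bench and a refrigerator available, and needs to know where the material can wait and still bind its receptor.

A melting temperature describes a protein under particular conditions, so a published figure cannot establish a safe hold. One scaffolded ancestral SARS-CoV-2 receptor-binding domain trimer, reported to melt around 49 °C, melts around 37 °C in buffer with 0.75% CHAPS. Detergent, method, batch or other ingredients might account for this. Its nanoparticles in that buffer begin losing binding within a week at 35–40 °C, yet last four weeks at 22–27 °C or 2–8 °C. Even those ranges do not suit every variant.

Detergents can raise or lower melting points, and findings vary among laboratories. Test your own batch by heating samples with and without detergent side by side from 20 to 95 °C while recording tryptophan fluorescence. Find where the curve for the complete formulation begins its transition, and choose a location colder than that.

During a trial hold, compare receptor binding with a portion frozen at −70 °C. Use the bench if it is below the onset and binding remains level. Otherwise, repeat the hold in the refrigerator.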